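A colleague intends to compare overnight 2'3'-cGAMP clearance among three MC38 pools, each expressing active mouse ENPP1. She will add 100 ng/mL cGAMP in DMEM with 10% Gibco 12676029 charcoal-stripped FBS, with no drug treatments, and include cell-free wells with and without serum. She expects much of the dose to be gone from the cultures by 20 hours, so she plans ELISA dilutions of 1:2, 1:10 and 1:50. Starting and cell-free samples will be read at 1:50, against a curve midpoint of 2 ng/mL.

The thing to check in a plan like this is whether the expected loss has a source. On MC38 cells with no ENPP1, or with a catalytically inactive version, cGAMP stays near its input overnight in this serum, and lightly diluted samples can overshoot the standards. All three of her pools express the active enzyme, however, and nothing will inhibit it. Such cells degrade cGAMP even in stripped serum, so her expectation is sound.

Her dilution series suits that situation. The 1:2 sample is centered on 4 ng/mL remaining, the 1:10 on 20 ng/mL, and the 1:50 covers a pool that clears very little. Reading the cultures only at 1:50 could put the most depleted ones below detection. Her cell-free wells will reveal any background loss from the medium.

She should multiply each in-range reading by its dilution factor and calculate the fraction lost as 1 − final/starting concentration. I recommend running the plan as written.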